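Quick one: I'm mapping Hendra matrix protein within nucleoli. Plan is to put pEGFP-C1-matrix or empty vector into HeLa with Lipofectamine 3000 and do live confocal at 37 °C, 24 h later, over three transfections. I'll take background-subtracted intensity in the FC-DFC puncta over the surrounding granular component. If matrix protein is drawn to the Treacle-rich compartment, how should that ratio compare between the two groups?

If this gave me a wrong answer while the EGFP control looked fine, I would first suspect how I had chosen the regions. Free EGFP won't outline the FC-DFC, and picking bright spots in the matrix channel guarantees a ratio above one without establishing what those spots are. Could they be aggregates? That is possible with an oligomerising protein, but aggregates would have to appear consistently inside nucleoli and resemble fibrillar centres, including in dim cells. Given the supposed attraction to the Treacle compartment, real recruitment is much likelier. A red Treacle or fibrillarin marker would confirm their identity and let me place regions identically in both groups.

I would also consider dilution of the contrast. The puncta are only a few times the optical resolution, so blur mixes them with the granular component. Matrix protein also shuttles out of the nucleus, so some cells may show weak puncta at 24 hours. Both effects could shrink the difference, but erasing it would require little enrichment in most cells, and neither should reverse it.

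I therefore expect a higher FC-DFC to granular component ratio with EGFP-matrix, clearly above one, with visible intranucleolar puncta. Empty vector should give a ratio near one, because free EGFP has no strong preference between these compartments, even though the whole nucleolus may look dimmer than the nucleoplasm.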